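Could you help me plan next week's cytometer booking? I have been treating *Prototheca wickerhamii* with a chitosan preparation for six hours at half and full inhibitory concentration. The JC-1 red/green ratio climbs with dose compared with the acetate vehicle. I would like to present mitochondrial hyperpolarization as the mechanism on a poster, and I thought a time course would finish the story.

Use the booking to test the dye first. CCCP, a depolarizing agent, can make this alga look hyperpolarized by JC-1. The observation is not widely established, but your dose response cannot rule it out.

1. Stain vehicle, both chitosan doses and a CCCP titration with its own solvent control as one batch. Reserve unstained treated cells for background subtraction.
2. Review each channel, then express each corrected red/green ratio as a multiple of its vehicle's ratio.
3. Let CCCP set the poster's claim. A clear drop below 1 tentatively supports your interpretation. With a flat or rising response, say "possible mitochondrial perturbation, with any change in potential unresolved." Do not relabel it depolarization, because JC-1 may not be sensing voltage.
4. At six hours, check both doses with propidium iodide and DCFH-DA in separate tubes. Chitosan may permeabilize cells and thereby alter staining. Oxidation, or damage on electron microscopy, could support mitochondrial involvement without giving a direction.
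5. Put hyperpolarization on the poster only once a second potential probe agrees and passes its own uncoupler check.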